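What goes out with the laboratory rubbish? Biologists who grind up worms without detergent usually spin away the debris before measuring a protein. Membranes sink too, carrying their passengers, so a protein that has merely moved onto membranes can appear to have dwindled.

Eye researchers face a related difficulty when they dissect a retina and lay it flat. The edges that get cut away are thinly populated, leaving a specimen with fewer cells overall but a misleadingly high density. In each case, tidying the sample changes what it represents.

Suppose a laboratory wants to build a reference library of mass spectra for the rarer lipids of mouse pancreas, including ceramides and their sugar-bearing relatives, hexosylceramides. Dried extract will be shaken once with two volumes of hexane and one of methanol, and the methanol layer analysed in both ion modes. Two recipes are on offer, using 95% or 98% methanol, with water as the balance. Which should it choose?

Here, too, something is thrown away before anyone looks. If the substances of interest differ in how readily they enter the waste, the remainder gives a lopsided picture.

The oily hexane layer is this laboratory's debris. It takes fat, as intended, but also some ceramide, while the more polar hexosylceramides stay below. Rare ceramides could become too faint to earn a library entry. Knowing the size of a loss can rescue a protein total, but no arithmetic supplies an unrecorded spectrum.

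The better choice is 98%, for a reason peculiar to these solvents: a little water makes a large difference to ceramides. Compared with water-free methanol, the 95% recipe loses over half their signal, with no evident regard for chain length. The 98% recipe loses about a quarter, yet still clears most fat and keeps phospholipids and hexosylceramides. The laboratory should measure that 2% water accurately and partition just once.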